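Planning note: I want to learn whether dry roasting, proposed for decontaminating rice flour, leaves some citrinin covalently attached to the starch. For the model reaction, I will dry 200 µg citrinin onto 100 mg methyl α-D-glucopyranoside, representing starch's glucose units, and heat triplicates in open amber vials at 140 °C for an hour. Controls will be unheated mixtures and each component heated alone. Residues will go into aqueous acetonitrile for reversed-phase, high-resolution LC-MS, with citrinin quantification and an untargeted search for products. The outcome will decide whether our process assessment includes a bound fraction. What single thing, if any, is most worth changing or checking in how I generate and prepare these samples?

The costly outcome would be finding no conjugates and dropping the bound fraction when one really forms in flour. Sensitivity is unlikely to cause that, since even 0.1% conversion represents about 200 ng of citrinin, normally ample for LC-MS. Small glucoside conjugates should dissolve in aqueous acetonitrile, and ordinary esters or ethers should survive it. Your controls will distinguish them from products of either component alone, and blocking the anomeric position sensibly mimics starch, which has few reducing ends.

The physical state of the mixture is a more serious difference. From memory, methyl α-D-glucopyranoside melts at around 168 °C, so at 140 °C it should remain largely crystalline. Drying citrinin onto it leaves a surface deposit, with nearly all the sugar hydroxyls locked inside crystals, and the open vials will quickly lose any residual water. Rice flour starts with roughly 12% moisture and contains extensive amorphous starch, where citrinin can sit among accessible hydroxyls as the flour heats and dries. Moisture also affects how citrinin decomposes, and therefore which reactive species are available.

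Some reaction could still occur at the crystal surfaces, so a positive result would be informative. A negative could simply reflect poor contact, however, and none of your controls would reveal that. Melting the glucoside would take you well above the process temperature, while drying both compounds from a common solution could just produce crystals again.

The one change I would make is to include the real physical matrix: spike rice starch at your flour's moisture content and roast it alongside the model, with matching controls. Extract the free citrinin, then digest the residue with amylase under mild conditions and search for citrinin-derived sugar conjugates, using any model products as a guide. With the crystalline model alone, the risk of a false negative is too high to justify excluding a bound fraction.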